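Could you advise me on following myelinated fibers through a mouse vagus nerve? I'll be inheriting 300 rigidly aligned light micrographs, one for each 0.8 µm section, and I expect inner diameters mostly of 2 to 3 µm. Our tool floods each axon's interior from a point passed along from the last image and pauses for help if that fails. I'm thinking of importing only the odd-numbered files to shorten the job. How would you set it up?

Your traces are built from successive handoffs between images, and each handoff can fail. For axons mostly under 4 µm in rat cutaneous nerve at 2.6 pixels/µm, doubling a 0.8 µm gap makes failures so much more frequent that total corrections climb by roughly a third, even with half the handoffs. Your thin vagal fibers will likely pay a penalty too. With the photography already done, dropping files saves you no imaging. Import all 300 in order, seed the axons on the first, and advance one section at a time.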